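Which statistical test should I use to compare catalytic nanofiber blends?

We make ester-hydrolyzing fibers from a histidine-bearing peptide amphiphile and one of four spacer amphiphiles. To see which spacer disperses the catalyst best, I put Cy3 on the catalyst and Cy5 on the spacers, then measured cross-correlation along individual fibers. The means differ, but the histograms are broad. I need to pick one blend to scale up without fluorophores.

The usual first move is to trace more fibers and run an ANOVA, trusting that identical labeling affects all blends equally. That only makes a possibly biased answer more precise. Both means and histograms can change when the fluorophores trade places, even at 5 mol% and well away from the β-sheet residues. Evidence is limited, with no established direction or size, so test your own molecules.

Image every blend again with Cy5 on the catalyst and Cy3 on the spacer, keeping the datasets apart. A new order, or shifts comparable to the differences between spacers, rules out ranking by microscopy.

Make the actual choice with unlabeled, fully assembled fibers. At fixed total concentration, measure circular dichroism near 220 nm across compositions and subtract xθcatalyst + (1 − x)θspacer, where x is the catalyst's mole fraction and each θ is a pure signal. Remainders beyond replicate error point to mixing. Then dilute equimolar blends and pure controls 100-fold into D2O, check that fibers persist, and follow each monomer's deuteration by mass spectrometry. Favor a spacer that shows both nonadditivity and kinetics converging with the catalyst's.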